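If a probe sees only some forms of a thing, a change of form can pass for disappearance. I have two examples from my reading.

Vesicles shed by mouse B cells are checked by blotting for surface markers. With interleukin-4 as the only stimulus, CD9 is reliably detected but CD63 and CD81 are not, so real vesicles can fail the check. Why this happens is unknown.

Antithrombin is used to report 3-O-sulfate groups on the sugar chain heparan sulfate, but binds only certain motifs. Deleting one enzyme can erase binding and leave most of the groups in place. The cases share a pattern, if not a mechanism: the marker goes while the target stays.

Now for my own job.

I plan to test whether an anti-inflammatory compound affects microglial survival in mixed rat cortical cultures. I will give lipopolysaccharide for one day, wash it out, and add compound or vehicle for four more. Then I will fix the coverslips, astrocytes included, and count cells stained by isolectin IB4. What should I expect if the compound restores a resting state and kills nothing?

I would be altering my target's form while following it with one probe, which invites the same false loss. IB4 is my CD81 or antithrombin, and cells that regain their branches are the targets that stay unseen. I should expect a lower count, and might wrongly call the compound toxic.

In these cultures, IB4 can be bright only on round, activated microglia, with ramified cells barely distinguishable from the astrocyte background. I will therefore judge survival with Iba1, titrated from 1:800 on untreated coverslips, counting all positive cell bodies with nuclei in at least ten random fields. IB4 will supply only the round fraction, which should fall while the total holds.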